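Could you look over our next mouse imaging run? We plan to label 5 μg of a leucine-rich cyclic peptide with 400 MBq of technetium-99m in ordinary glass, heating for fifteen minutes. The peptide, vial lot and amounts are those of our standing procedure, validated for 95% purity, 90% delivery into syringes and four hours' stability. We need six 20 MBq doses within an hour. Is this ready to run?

Your small peptide mass made me pause, because a container can hold much of a scarce solute through many weak contacts. The growth factor FGF1, for instance, can cling to agarose beads that carry no receptor at all. With 5 μg of a peptide bearing hydrophobic residues, plain glass can keep over 80% of the tracer, even when its log D is strongly negative. That is when silanized vials and modest carrier peptide are called for.

But such a loss would show up as activity missing from the syringes, and your validation measures that very thing, with this peptide in this glass. At 90% recovery and 95% purity, an hour's decay leaves about 300 MBq against the 120 you need. Keep your vial and peptide mass, and run it as written.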